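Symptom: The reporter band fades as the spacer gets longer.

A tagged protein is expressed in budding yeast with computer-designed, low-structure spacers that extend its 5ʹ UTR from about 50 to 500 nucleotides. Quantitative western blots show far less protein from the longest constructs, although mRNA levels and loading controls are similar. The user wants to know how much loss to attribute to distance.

Rebuild the spacers at the same lengths without known repressive cytosine-rich motifs. Designing against folding can enrich these, so extra spacer delivers extra inhibition that a structure check will miss. If you have no motif list, allow no two cytosines side by side, bearing in mind that this rule is unvalidated. Keep upstream start codons out, inspect junctions, and use identical start contexts and cap-proximal regions of about 45 nucleotides.

Then remeasure protein per mRNA. Recovery at equal length implicates sequence. On limited evidence, length alone should cost about half the output over this range.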